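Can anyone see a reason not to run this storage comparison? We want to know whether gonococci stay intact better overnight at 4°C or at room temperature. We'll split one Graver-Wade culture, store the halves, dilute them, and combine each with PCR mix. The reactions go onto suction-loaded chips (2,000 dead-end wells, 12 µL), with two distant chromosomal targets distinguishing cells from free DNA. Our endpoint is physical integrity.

The standard objection is that PCR detects dead cells too, but you are asking about integrity, so viability is beside the point.

The weak spot is that a second stress follows the one you mean to study, and comes before the outcome is locked in. A readout like that reports the combined damage. Treating both groups alike needn't cancel it, because the first stress may change how well they bear the second.

Storage is your intended stress, and PCR mix is the extra one, since its alkalinity can lyse gonococci. A cell that lasts the night but bursts in the tube releases DNA into several wells, and will usually be scored as a storage casualty. Both temperatures could look worse than they are. If one leaves cells more fragile, the gap between them could be distorted as well.

Change the loading before you run it. Being quick with the premix limits the exposure but leaves it at the wrong stage. Each cell needs to be in its own well when the reagents arrive, so that lysis still yields a double positive.

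Dilute both halves equally in fresh Graver-Wade, aiming for about 0.1 cells per well. Load 2.5 µL of suspension alone, then 8 µL of cell-free mix containing 5 µL of 2x master mix. Seal immediately with oil, and cycle with an initial 10 minutes at 95°C.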